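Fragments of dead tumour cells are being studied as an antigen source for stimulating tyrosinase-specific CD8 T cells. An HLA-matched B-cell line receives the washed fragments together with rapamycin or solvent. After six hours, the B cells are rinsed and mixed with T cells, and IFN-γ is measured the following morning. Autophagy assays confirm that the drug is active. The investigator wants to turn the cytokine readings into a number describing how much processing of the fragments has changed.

The cell exposed to the drug has two jobs here, since it must both generate the epitope and stimulate the T cell. IFN-γ reports on both together.

Below saturation, take as a working model that the fragment response is proportional to U × P × G. Here U is the contribution of uptake, P is that of processing, and G covers everything else that determines stimulation. Minimal peptide binds MHC-I directly, so its response depends on G alone.

Let rapamycin multiply these terms by u, p and g. Dividing drug by solvent readings within an experiment gives:

R(fragments) = u × p × g

R(peptide) = g

The fragment ratio alone therefore cannot reveal p. In B-cell lines, g can fall below one despite autophagy induction, washing, and apparently normal viability, uptake and surface MHC-I. A net decrease is the sensible expectation. Assuming g is equal in both arms, subtracting logarithms removes it:

D = ln R(fragments) − ln R(peptide) = ln u + ln p

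The procedure follows from these equations.

1. Titrate both antigens to similar, subsaturating responses, because saturating peptide can hide a fall in g. Run both with solvent and every dose, in each line.

2. Calculate D per experiment and test its mean against zero. Falling ratios with D near zero point to g.

3. Use a pilot to plan about 8(s/d)² + 2 independent experiments, giving 80% power at two-sided α = 0.05. Here d is the log effect sought and s its between-experiment standard deviation. Use ln R for the net decrease and D for processing.

4. Test whether carryover contributes to g by transferring supernatant from washed, treated cells to T cells stimulated by untreated, peptide-loaded cells.

5. Confirm with another autophagy perturbation. Measure surface MHC-I and labelled-fragment uptake each time, because D still contains u.

The expected decrease rests on limited evidence and its cause is unknown, so let the pilot check it for this material.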